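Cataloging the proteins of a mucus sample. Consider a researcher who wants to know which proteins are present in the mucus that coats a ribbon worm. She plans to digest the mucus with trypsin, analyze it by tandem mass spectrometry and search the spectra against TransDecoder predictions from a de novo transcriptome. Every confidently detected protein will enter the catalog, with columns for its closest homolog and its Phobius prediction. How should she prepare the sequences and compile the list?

She should search the predicted proteins as they stand and build the catalog from the peptide evidence.

Extra preparation is called for when a signal peptide is a condition of entry. Phobius reports an N-terminal transmembrane helix in some TransDecoder proteins that would be expected to carry a signal peptide, quite possibly because their predicted starts are too early. A signal peptide filter removes these proteins, so before applying one it is reasonable to trim them to the methionine nearest the helix and repeat the prediction. In this design, however, Phobius only supplies an annotation. A protein with good peptide evidence is included whichever call it receives, and there is nothing for trimming to recover.

The work follows the ordinary sequence.

1. Collapse identical predicted proteins and add common contaminants, such as trypsin and keratins, so that their spectra are not assigned to worm proteins.

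2. Generate decoy sequences to allow the rate of false identifications to be estimated.

3. Search the spectra with trypsin specificity, mass tolerances suited to the instrument and the modifications expected from sample preparation.

4. Control the false discovery rate, conventionally at 1% for both peptides and proteins, and remove decoy and contaminant matches.

5. Group proteins that the observed peptides cannot distinguish. De novo assemblies often contain several versions of a transcript, and counting each separately would inflate the catalog.

6. Add the homology and Phobius columns, identifying the latter as predictions. Describe the entries as proteins detected in mucus, since mucus can contain material from shed cells as well as secretions.

A confidently identified protein with an early helix and no signal peptide is handled like any other. She runs Phobius once, leaves the starts unchanged and includes every protein group that passes the identification threshold.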